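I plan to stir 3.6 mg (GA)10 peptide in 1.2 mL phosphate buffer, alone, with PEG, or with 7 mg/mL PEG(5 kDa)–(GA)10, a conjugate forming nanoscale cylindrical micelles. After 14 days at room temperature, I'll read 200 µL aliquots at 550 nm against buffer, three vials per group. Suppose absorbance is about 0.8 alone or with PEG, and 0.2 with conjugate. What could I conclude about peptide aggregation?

If the apparent protection proved false despite well-behaved controls, the fault would have to lie in something that a buffer blank and a PEG control cannot reveal. Scattering by the conjugate's micelles is one candidate, since neither accounts for it. However, that scattering adds absorbance, so it cannot explain a fall from 0.8 to 0.2. It could account for some of the remaining 0.2, making the suppression look smaller than it is.

Settling before sampling could lower the reading, but it would have to remove roughly three quarters of the scattering material selectively from the conjugate vials. That is unlikely in stirred samples read promptly, and such a deposit should be visible.

The remaining blind spot is particle size. Turbidity responds mainly to large particles, so peptide held in micelles or small oligomers would scatter little. This is plausible, but it limits only the claim about what form the peptide takes.

The supported conclusion is that the conjugate substantially suppresses the formation of large, light-scattering (GA)10 aggregates over 14 days, whereas PEG alone does not. The result does not establish 75% less aggregated mass or that the peptide remains monomeric. A conjugate-only reading would show how much of the residual signal is background.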